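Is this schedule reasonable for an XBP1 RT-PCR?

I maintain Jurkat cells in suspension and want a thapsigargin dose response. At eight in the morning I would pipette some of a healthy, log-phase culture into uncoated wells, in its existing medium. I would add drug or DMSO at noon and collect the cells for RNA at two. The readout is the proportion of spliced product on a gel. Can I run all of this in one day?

Yes, that schedule is reasonable. Same-day assays become a problem with adherent cells that spread rapidly after passaging. In MC3T3-E1 cells, for example, replating induces Xbp1 splicing that peaks around six hours and takes up to a day to clear, whether or not trypsin was used. Those cells should be seeded the day before.

Your Jurkat cells grow in suspension and will stay that way in uncoated wells. They are not being detached and then spreading over a new surface, so that reason for a day's recovery does not apply.

Dispense equal cell numbers, keep the DMSO concentration constant across doses, and return the plate promptly to the incubator. Collect drug and vehicle wells together at two, and include a positive control such as DTT. Amplify across the 26-nucleotide intron, measure the spliced and unspliced bands, and calculate spliced/(spliced + unspliced). Plot that fraction against dose, with the DMSO value shown, and repeat with independent cultures. The time-matched vehicle is the appropriate baseline for this experiment.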